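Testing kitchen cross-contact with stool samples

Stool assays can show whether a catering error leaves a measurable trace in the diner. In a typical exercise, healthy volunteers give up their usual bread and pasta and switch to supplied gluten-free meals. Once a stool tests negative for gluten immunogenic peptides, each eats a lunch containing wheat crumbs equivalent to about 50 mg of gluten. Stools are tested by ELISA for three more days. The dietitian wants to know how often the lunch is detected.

A simple count of positive diners risks blaming the lunch for last week's bread. An ordinary diet supplies grams of gluten, and excretion after such amounts is intermittent. Peptides may return after several negative days, a week or more after ingestion. The qualifying negative stool thus does not prove clearance, and concentration seldom helps, since late positives resemble those from a small fresh exposure.

The most effective safeguard is time. Keep volunteers gluten-free for longer than a week, and require negative stools in addition. Two weeks is a prudent, though untested, interval. If several meals are to be tested, serve the smallest exposure first and leave about four days after 50 mg.

Collect every bowel movement, homogenise it, and assay at least two aliquots, since peptides may be unevenly distributed. Test urine alongside to flag fresh exposure, remembering that it can miss small amounts.

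Next, date each positive from both the lunch and the last ordinary meal. Allow 0.5–3 days for the lunch and 0.5 to at least 8 days for gram quantities. Assign a source only when exactly one window fits. A diner whose only positives fit both is "indeterminate, possible carryover": the timing suits the lunch, but delayed excretion cannot be excluded.

Present the detection rate twice, with indeterminate diners counted as detected and as undetected. If the windows overlap for all diners, state that the exercise cannot isolate the lunch.

Finally, give a comparison group a crumb-free lunch under the same entry rule and sampling times. If their positive fraction is c and the exposed group's is q, true detection is p = (q − c)/(1 − c), assuming independence. This corrects the group rate without resolving any individual case.

The windows derive from limited evidence on capsules in healthy adults. Ordinary food may behave differently, which makes the comparison group especially valuable.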